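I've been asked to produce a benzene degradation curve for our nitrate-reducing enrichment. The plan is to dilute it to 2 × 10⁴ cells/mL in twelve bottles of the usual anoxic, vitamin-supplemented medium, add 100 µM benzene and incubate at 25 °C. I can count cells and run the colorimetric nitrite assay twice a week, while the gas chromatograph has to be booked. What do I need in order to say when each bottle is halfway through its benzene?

My first thought is to divide nitrite by 15, or about 10 allowing for biomass. But at this dilution, in this medium, the cells multiply and nitrite reaches roughly 0.5 mM before any benzene is consumed. I would be announcing 33 to 50 µM degraded in bottles that still held all of it.

Could I subtract that early nitrite? No, because nitrite rises more slowly once degradation starts, so converting the remainder would underestimate consumption severalfold. The calendar won't help either, since one bottle can finish within four weeks while its twin hasn't started. The community may be growing on the vitamins at first, but that is unproven, so I can't count on leaving them out.

I therefore need three extra bottles with the same inoculum and medium but no benzene. If their nitrite climbs similarly, it is background. I also need benzene, nitrate and nitrite from the same fed bottles, plotted against each other. I'll book the gas chromatograph for every sampling day and call a bottle halfway when its measured benzene has halved.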